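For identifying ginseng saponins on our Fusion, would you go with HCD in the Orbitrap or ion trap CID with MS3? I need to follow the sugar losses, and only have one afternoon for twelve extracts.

I'd use stepped HCD in the Orbitrap, in negative mode. It usually gives the whole series of sugar losses down to the aglycone in one accurate-mass spectrum. Ion trap MS3 is better for establishing which fragment comes from which, but takes more setting up.

Use C18 with water and acetonitrile containing 0.1% formic acid, running roughly 20 to 60% organic before the wash, about 15 minutes in total. Scan m/z 400 to 1500 at 60,000 resolution, with MS2 at 15,000 from about m/z 250, a one-second cycle and about five seconds of dynamic exclusion. On a Fusion, HCD fragments above roughly five times the first mass can be poorly detected, so a low start could hide your sugar losses. This may not hold on every instrument or in negative mode, so compare heavy fragment intensities with starts of 100 and 250 on a pooled extract. The run from 100 also supplies the small sugar ions.

Then test collision energies of 20, 35 and 50% on the pool. Formate adducts often dominate, so raise the energy if you see little beyond loss of formic acid (46.005).

Look for losses of 162.053 for hexose, 146.058 for deoxyhexose and 132.042 for pentose. The series ends at m/z 459.384 for protopanaxadiol types, 475.379 for protopanaxatriol types and 455.353 for oleanolic acid types. Malonyl ginsenosides readily lose carbon dioxide and the malonyl group (86.000), so keep the source gentle and the extracts cool.

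Twelve extracts, a blank, two pool injections and a standard mix will take about four hours. Spend any remaining time on one pooled injection with targeted CID MS3 at about 35% for ambiguous peaks. CID is also your fallback if HCD skips the intermediate losses even at lower energies.

Neither approach reliably establishes linkage positions or distinguishes isomeric sugars, so Rb2, Rb3 and Rc need retention times from standards. Include Rg1 and Re in that mix too, as they often elute together, and report anything without a standard as putative.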